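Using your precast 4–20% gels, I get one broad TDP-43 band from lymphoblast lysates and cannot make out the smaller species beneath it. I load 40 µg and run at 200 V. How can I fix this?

Start by loading less and running more slowly. TDP-43 is abundant, so 40 µg can spread the 43 kDa band over its neighbours. Try 10, 20 and 30 µg side by side, at 80 V through the first 15 minutes and then 120 V, until the 15 kDa marker nears the bottom.

If the band sharpens but the smaller species remain crowded, change to a 12% gel, which spreads 25 to 45 kDa better than a 4–20% gradient. A 10% gel is better for species just below full length.

If the total protein stain also looks smeared, suspect the sample, as lymphoblast lysates are often viscous with DNA. Sonicate or treat with Benzonase, clear by centrifugation, and heat with fresh 50 mM DTT in sample buffer. Use fresh running buffer of the type specified for the gel. If only the antibody signal is broad, check for saturation and shorten the exposure or dilute the primary.

A clean gap with no fragments suggests a detection limit instead. Use a C-terminal antibody, since those against the extreme N-terminus miss the 35 and 25 kDa forms, and transfer to a 0.2 µm membrane. Proteintech 10782-2-AP can also miss a scarce 35 kDa band despite its overlapping immunogen. This varies between labs and may not apply to lymphoblasts, so if you use it, compare it with Abcam ab57105 on the same lysate. Cells given 1 µM staurosporine for about 4 hours make a useful positive control, because untreated cells may contain very little fragment. Image full-length protein and fragments at separate exposures.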